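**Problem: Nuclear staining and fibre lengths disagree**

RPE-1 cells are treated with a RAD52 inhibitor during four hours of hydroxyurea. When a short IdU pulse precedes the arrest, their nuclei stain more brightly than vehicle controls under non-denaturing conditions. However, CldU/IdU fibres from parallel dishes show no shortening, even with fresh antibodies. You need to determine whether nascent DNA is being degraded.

One nascent strand may be gone while its labelled partner keeps the tract looking complete. Remove the survivor before spreading. Permeabilise attached cells with buffered 0.5% Triton X-100 for 5–10 minutes, wash, and add 20 U/mL S1 nuclease in zinc-containing S1 buffer, pH 4.6, for 30 minutes at 37°C. Wash, scrape and spread. Include enzyme-free samples and cultures stalled with 50 µM mirin. Relative to equally digested vehicle controls, S1-dependent shortening that mirin rescues supports MRE11-driven degradation. Evidence for this RAD52 effect is limited, so rely on your own controls.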